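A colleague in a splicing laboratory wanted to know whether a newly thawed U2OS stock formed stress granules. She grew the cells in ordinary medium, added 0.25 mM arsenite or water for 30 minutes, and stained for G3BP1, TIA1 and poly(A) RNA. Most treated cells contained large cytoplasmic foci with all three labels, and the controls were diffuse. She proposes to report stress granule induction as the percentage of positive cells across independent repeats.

**Review:** Her reading is sound. These labels become misleading when cells receive something that disturbs splicing, transcription or mRNA export. Madrasin, for instance, produces similar-looking puncta without eIF3b, eIF4B or RPS6 that persist through cycloheximide and ISRIB. Splicing inhibitors also reduce the capacity to form real granules, a loss that stays hidden unless a stressor follows.

Here the only treatment was arsenite, the standard inducer of canonical stress granules. No inhibitor or knockdown preceded it, and the question is simply whether a known stress raises granule numbers above rest. A diffuse water control is the right baseline, and her three markers are adequate. Further identity tests are unnecessary for this purpose.

She should proceed with the count. She can fix one size and intensity threshold for both conditions, define a positive cell in advance, and score randomly chosen fields without knowing the treatment. Each independent repeat should contribute one percentage per condition. She can then plot those values beside representative images and state that the stock forms stress granules in response to arsenite.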